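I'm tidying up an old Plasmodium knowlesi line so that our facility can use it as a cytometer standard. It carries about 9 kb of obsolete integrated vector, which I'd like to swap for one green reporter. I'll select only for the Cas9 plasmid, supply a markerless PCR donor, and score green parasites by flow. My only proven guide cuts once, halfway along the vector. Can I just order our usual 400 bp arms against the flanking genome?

Best answer: Order 800 bp or longer, and stay with that guide. Your flanks sit about 4.5 kb from the break. P. knowlesi tolerates such gaps surprisingly well, but arm length becomes important there. Your usual arms might leave only 15% or so green, while doubling them should bring you to around half. Try that before developing guides for the two ends. The supporting data are limited and your locus may differ, so run the flow measurement once the culture has recovered, when free donor no longer inflates the signal.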